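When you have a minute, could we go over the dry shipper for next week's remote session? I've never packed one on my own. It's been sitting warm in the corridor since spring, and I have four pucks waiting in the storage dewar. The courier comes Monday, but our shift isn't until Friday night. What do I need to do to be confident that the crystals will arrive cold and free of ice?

Start charging it now, so you can test it before Monday. A healthy shipper typically holds for well over a week, but one with a failed vacuum may not last a day or two.

Check that it's completely dry inside, since water damages the absorbent and makes ice. Wearing a face shield and cryogloves in a ventilated room, fill it slowly with liquid nitrogen, topping up until the level stops falling, and leave it overnight. Pour off the excess, weigh it, and reweigh after 24 hours. Divide the nitrogen weight (charged minus empty) by the daily loss to estimate the hold time. I'd want at least ten days. If it falls short, or the outside sweats or frosts, borrow another.

Refill it and keep it topped up until Monday. Record your puck positions, precool the shipping cane and tongs, and load the pucks under fresh nitrogen in a foam dewar. Keep that covered, because most ice comes from room air. Secure the retaining rod and move the cane into the shipper within a few seconds.

Just before collection, pour off all free liquid, as shipping rules require. Fit the dry plug without taping it, since gas must escape, and secure the shipper upright in its case. Include the return label, send the facility the tracking number, and ask them to refill it on arrival.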